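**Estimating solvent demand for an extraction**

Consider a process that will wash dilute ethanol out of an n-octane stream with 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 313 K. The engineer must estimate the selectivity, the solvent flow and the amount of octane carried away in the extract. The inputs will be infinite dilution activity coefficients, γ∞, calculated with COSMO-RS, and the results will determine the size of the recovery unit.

Selectivity is S = γ∞(octane)/γ∞(ethanol), and the mole fraction of sparingly soluble octane in the solvent is approximately 1/γ∞(octane). Errors cancel in S only when both coefficients are wrong by the same factor.

At the customary BP-TZVPD-FINE level, they do not cancel. Ethanol is usually within about 30%, but octane is about an order of magnitude too high. The solvent then appears ten times more selective than it is, and the recovery unit is sized for a tenth of its octane load. The least expensive level, BP-SVP-AM1, represents octane best, though its low γ∞ overstates the carryover.

Assign FINE to ethanol and BP-SVP-AM1 to octane provisionally, then verify the assignment, as agreement between laboratories is mixed. Calculate two or three measured alkanes, together with methanol and ethanol, at these levels and BP-TZVP, using files made for each parametrization. Express all values per mole of ion pairs, halving any unconverted separate-ion results. Within each family, compare the root mean square of ln(predicted/measured).

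Base the flow and carryover on each family's most accurate level, substituting measurements wherever the remaining error exceeds the design margin.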